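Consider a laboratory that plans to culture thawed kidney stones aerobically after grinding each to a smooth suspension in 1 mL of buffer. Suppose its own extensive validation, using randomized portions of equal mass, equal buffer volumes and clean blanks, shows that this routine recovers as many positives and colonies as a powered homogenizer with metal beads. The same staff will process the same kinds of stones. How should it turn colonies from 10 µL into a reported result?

Colonies arise from viable organisms that reach the plated liquid. Since 10 µL is one hundredth of a millilitre, N colonies represent 100 × N colony-forming units per mL.

That arithmetic cannot restore organisms that preparation fails to recover. Such a shortfall matters after a 15-second grind, which misses about a quarter of the thawed stones positive by bead beating. Here, though, grinding is thorough and matches the beads on equal portions, leaving no gap to correct.

The laboratory should keep grinding, multiply colonies by 100, and report empty plates as no growth detected.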